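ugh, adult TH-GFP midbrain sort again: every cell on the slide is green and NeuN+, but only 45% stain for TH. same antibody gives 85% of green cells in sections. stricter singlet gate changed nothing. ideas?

I'd bet mostly on selective survival. Long-projecting dopamine neurons probably tolerate isolation poorly, so the 15% of green cells that were TH-negative in tissue can become half your sort. They're healthy, labelled neurons, so they pass singlet and viability gates. Next likeliest is TH being lost or harder to stain after dissociation, though retained GFP argues against leakage.

To separate these, stain aliquots straight after dissociation and after sorting, alongside age-matched sections spanning your dissection, midline included. Run RNAscope for Th and Slc6a3 (DAT) on the sorted cells. If the TH-negative cells have the transcripts, suspect protein loss or staining, although some neurons normally make Th mRNA without protein. If they lack both, you're enriching off-target neurons.

For survival, use papain, minimal trituration, a viability dye and a 100 or 130 µm nozzle at low pressure. Trim away the interpeduncular region, where TH reporters often label TH-negative neurons. Collect GFP-bright and GFP-dim cells separately, but gate on brightness only if it tracks identity. For staining, let cells attach to coated glass for 15 to 20 minutes, fix in 4% PFA for 10 minutes, use 0.1% Triton and incubate the primary overnight at 4°C.

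If purity stays poor and you need expression profiles, single-cell or single-nucleus RNA-seq lets you identify dopamine neurons afterwards by Th, Slc18a2 and Slc6a3. For live cells or bulk RNA, require both GFP and a DAT-Cre-driven red reporter, then recheck purity. That's more specific but omits TH-positive, DAT-low subtypes. Either way, take cell proportions from sections.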